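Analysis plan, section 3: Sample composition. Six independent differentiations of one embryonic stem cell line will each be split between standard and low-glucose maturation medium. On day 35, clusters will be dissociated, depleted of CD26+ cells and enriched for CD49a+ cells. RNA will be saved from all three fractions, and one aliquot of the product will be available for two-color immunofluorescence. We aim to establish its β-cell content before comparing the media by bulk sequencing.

The two colors will be assigned to insulin and somatostatin. This sort can recover δ cells alongside β cells, potentially in numbers that explain half or so of the insulin-negative population. A panel pairing insulin with NKX6.1, glucagon or SLC18A1 would not identify them, and their RNA would be read as β-cell RNA. Because experience varies between laboratories, the analyst must measure carryover in every preparation.

Cells will be seeded at low density and counterstained with DAPI. At least 500 will be recorded as insulin-only, somatostatin-only, double-positive or double-negative. The first two categories, divided by all DAPI+ cells, will estimate β purity and δ carryover. Each proportion p from n cells will carry a 95% counting margin of 1.96 × √(p(1−p)/n).

We will also measure INS, GCG and SST by qPCR in the CD26+, CD49a+ and flow-through fractions. An SST maximum in the CD49a+ fraction will support co-purification. Where carryover is substantial, samples will be described as β-enriched with δ cells, and the δ proportion will enter the comparison of media as a covariate if replication permits.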